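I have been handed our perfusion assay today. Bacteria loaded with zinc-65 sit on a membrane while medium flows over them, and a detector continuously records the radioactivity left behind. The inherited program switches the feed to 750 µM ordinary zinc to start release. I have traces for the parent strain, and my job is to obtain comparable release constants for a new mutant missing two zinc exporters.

My first thought was to reuse the program, but that feed is a continuous zinc exposure, and this mutant may tolerate far less than its parent. If zinc enters faster than it leaves, it could inhibit the cells or dilute the label competing for exporters. Either would flatten my trace, and the detector would never see the surplus.

So I need each strain's growth IC50, the concentration that halves growth, in the perfusion medium. I will start near a tenth of each value, well above the tracer level, and test doses on either side, including one both strains tolerate. I will also run a feed without added zinc.

Most importantly, I will digest matched tracer-free membranes before and after each chase and measure total zinc per cell by ICP-MS. After fitting C(t) = C0 × exp(−kt), I will plot k against final zinc content. If k drops as content soars, I will lower the feed concentration without claiming that total export fell.

Evidence for this slowdown is thin, so I will let those measurements settle whether it happens here.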